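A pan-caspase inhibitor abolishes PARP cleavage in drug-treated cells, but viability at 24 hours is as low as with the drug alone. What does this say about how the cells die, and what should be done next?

The drug activates caspases, but the cells apparently don't need them to die. The best bet is still mitochondrial apoptosis, because once BAX and BAK permeabilise the outer membrane, cells usually die even with caspases blocked. Alternatively, inhibiting caspase-8 may have diverted them into necroptosis, or the drug may kill through a parallel pathway.

I'd work through it in this order:

- Confirm that the cells are dead. ATP and MTT signals also fall with arrest or mitochondrial damage, so count cells and measure propidium iodide uptake at 6, 12, 24 and 48 hours.
- Test the mitochondrial route. Cytochrome c release despite caspase inhibition supports it, and rescue by BAX/BAK double knockout or BCL-xL overexpression is the strongest evidence.
- Check for necroptosis, especially if you used zVAD and the cells express RIPK3. Add 10 µM necrostatin-1s alongside it and blot for phospho-MLKL. Compare with 10 to 20 µM Q-VD-OPh, which is less prone to cause this switch.
- If those are negative, try 1 µM ferrostatin-1 for ferroptosis and a PARP inhibitor for parthanatos, particularly if the drug damages DNA.

Run each inhibitor with and without caspase blockade, since parallel pathways may only show rescue in combination. Confirm any protection by washing out the drug and counting colonies, which separates survival from delayed death.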